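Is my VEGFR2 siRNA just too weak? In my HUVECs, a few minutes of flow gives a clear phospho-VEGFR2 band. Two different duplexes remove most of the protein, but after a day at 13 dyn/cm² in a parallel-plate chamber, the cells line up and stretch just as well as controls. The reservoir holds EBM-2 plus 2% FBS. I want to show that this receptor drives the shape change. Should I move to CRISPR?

Try changing what is in the reservoir first. Normal alignment and elongation are expected after effective VEGFR2 knockdown in EBM-2 plus 2% serum. In M199, losing the receptor compromises both. That holds even without growth supplements, which points to the basal formulation. Your phospho band shows that flow activates VEGFR2, and that can happen without the cells needing it to reorient.

Keep your duplexes and run them beside control siRNA in both bases, using the same donor, 2% FBS and 15 dyn/cm² for 24 hours. Give the cells four hours in their flow medium beforehand. Include Tie-2 knockdown, which should disrupt the response in either one.

For each chamber, fit ellipses to more than 500 VE-cadherin outlines over at least five fields. Use chambers as replicates and test the medium-by-siRNA interaction for aspect ratio and for the parallel and perpendicular fractions.

The reason for the medium dependence is unknown, and it has not been widely replicated, so the side-by-side run matters. Don't assume that spiking VEGF into EBM-2 will do the same job.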